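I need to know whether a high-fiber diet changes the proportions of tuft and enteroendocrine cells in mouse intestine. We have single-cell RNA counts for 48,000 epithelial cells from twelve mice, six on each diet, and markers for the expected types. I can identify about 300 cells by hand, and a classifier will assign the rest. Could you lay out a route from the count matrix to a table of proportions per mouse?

A rushed table could count scarce cells as their abundant relatives, distorting the diet effect. Your choice of 300 training cells therefore comes first.

Filter doublets, then label 20 starters by rotating through the expected types, taking the unused cell with the highest mean marker expression each time. Fit a random forest on 20 principal components. From each unlabeled cell's class probabilities, calculate entropy, H = −Σ p log₂ p. Label the ten highest, refit, and continue to 300.

Stay at the very top of that ranking. Dropping to around the 75th percentile to dodge leftover doublets sounds prudent, but on cleaned data you should expect a worse classifier than random picks would give. Reject suspicious cells individually instead. Whether this ordering survives heavy contamination or unreliable labels is unknown.

Confirm that tuft and enteroendocrine cells both enter the training set, since an omitted type can be confidently mistaken for a similar one. Then classify the remaining cells, tabulate proportions, and compare diets with mice as the replicates.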